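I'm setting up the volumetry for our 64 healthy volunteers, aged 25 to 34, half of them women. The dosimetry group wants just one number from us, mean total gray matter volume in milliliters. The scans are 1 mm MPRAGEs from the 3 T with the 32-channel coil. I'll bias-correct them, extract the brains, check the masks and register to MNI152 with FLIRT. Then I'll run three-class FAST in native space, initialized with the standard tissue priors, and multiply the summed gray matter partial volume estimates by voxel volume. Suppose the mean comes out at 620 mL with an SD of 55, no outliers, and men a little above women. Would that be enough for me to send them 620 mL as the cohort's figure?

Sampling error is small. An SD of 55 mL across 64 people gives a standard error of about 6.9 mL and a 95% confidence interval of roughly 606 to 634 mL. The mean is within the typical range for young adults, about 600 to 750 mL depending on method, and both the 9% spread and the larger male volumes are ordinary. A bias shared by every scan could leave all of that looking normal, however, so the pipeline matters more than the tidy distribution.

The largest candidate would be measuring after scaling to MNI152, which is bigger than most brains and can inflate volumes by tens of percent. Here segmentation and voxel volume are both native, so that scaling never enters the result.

The atlas has a second way in, through the tissue priors. Would the same scans give 620 mL without them? Nothing in the proposed results answers that. Moving every volume by the same amount would preserve the SD and the sex difference, and the plausible range is wide enough to conceal a shift several times the 14 mL sampling margin.

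One might expect priors used only for initialization to be harmless in young adults, and nothing in this setup warns otherwise. It is only by experiment that this expectation has been found to fail. Standard MNI initialization can be less accurate than using no priors, even at these ages, apparently by assigning gray matter to white. Support for that is limited, so 620 mL is probably low, by an amount that cannot be calculated in advance.

The figure should not go out yet. Rerun all 64 scans without priors, keeping the same masks, and take the mean signed difference in gray matter volume to reveal any shift. Then build cohort priors from those prior-free maps and resegment, using the new priors for both initialization and final classification. Send that mean, explaining to the dosimetry group that its confidence interval covers sampling error but not segmentation error.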